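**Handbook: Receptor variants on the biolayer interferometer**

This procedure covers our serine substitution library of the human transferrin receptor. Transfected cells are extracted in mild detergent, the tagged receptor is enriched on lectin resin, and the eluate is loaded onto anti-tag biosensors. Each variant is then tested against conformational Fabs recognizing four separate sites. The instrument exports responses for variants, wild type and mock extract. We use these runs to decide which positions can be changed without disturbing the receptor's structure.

1. Titrate loading and Fabs against wild type, because excess reagent can conceal partial losses.
2. Express responses as 100 × (variant − mock)/(wild type − mock). Exclude variants expressing below about 40% of wild type, since scarcity can mimic misfolding.
3. Flag possible misfolding when every Fab falls below 50%.
4. Stain fixed, permeabilized cells with the same titrated panel, and score them identically by flow cytometry. **Include the variants that passed on the sensors**, because missed defects can only be among those. Like a lysate ELISA, the sensor sees extracted, enriched protein. That preparation may alter epitope exposure or select certain molecules, making a sensitive region appear tolerant.
5. Record each variant as retained in both formats, impaired in both, or format-dependent, and group the results by domain. Evidence for large discrepancies is narrow, so your own comparison must show whether this receptor is affected.
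6. Replicate disagreements and check surface delivery, because neither binding assay is definitive.

Until cells have been tested, report only that binding survived solubilization and enrichment.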